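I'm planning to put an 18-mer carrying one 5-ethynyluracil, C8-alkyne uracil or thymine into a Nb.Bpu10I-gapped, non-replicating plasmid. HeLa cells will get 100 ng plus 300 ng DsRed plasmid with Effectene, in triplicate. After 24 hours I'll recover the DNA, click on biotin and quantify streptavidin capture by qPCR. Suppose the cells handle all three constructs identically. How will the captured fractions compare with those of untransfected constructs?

Capture depends on the plasmid still carrying an alkyne that can be clicked to biotin. Because the plasmid doesn't replicate, the label can't be diluted by copying, and expressing capture as a fraction of recovered plasmid corrects for differences in uptake and recovery. Repair could erase the label by excising the modified base, but a normally paired thymine isn't a repair substrate, so identical handling means the alkyne bases are left in place too.

Each construct should therefore give about the same captured fraction as its untransfected counterpart. Both alkyne plasmids will remain well captured, at levels set by their respective click and pull-down efficiencies, and the thymine plasmid will stay at background.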